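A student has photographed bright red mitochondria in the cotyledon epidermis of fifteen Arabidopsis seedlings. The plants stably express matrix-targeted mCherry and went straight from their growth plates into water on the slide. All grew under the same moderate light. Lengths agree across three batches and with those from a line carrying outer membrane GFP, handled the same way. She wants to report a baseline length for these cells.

**Question 1. When can repeatable measurements of red mitochondria give a misleading baseline?**

They can mislead when the color comes from MitoTracker Red. Arabidopsis mitochondria exposed to that dye can look larger and more drawn out than those marked genetically. Replication misses the problem because each batch receives the same stain. Support for the effect is narrow, so dye users should compare stained and mock-stained reporter plants, although strong treatment responses can still show through.

**Question 2. Does that concern apply to her images?**

It does not. Her red signal comes from mCherry made by the plants, which were mounted directly in water. No dye was present to alter the organelles or their outlines. Fluorescent proteins can sometimes disturb morphology too, but agreement with a differently targeted marker already addresses that possibility.

**Question 3. How should she finish the analysis?**

She should proceed as planned. She finds the median length in each seedling, averages the fifteen medians and gives a confidence interval using seedlings as replicates. She can report this as the baseline for cotyledon epidermis, stating the marker and growth light.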